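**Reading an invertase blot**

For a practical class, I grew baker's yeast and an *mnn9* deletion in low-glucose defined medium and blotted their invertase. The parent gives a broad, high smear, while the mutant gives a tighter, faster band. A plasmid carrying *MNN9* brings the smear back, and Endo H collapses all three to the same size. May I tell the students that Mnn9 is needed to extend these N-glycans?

**Best answer**

Yes, that reading is sound. Defined medium can conceal a deletion's effect when the parent doesn't make the relevant glycans in it, as with Och1 products in *Aspergillus fumigatus*. That situation calls for comparing media and adding a constitutive expression control. Your parent's Endo H-sensitive smear shows that extended N-glycans are already being made, so keep your medium. Show the treated and untreated lanes together, explaining that digestion attributes the size difference to N-glycans and that rescue by the plasmid attributes it to *MNN9*.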